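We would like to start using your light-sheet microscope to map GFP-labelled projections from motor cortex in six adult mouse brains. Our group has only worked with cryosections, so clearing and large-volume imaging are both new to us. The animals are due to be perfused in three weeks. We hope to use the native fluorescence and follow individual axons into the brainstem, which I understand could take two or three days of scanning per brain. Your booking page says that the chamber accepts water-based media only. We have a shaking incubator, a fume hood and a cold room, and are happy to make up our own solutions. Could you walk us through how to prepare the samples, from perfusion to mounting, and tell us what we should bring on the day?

I'd use CUBIC, which is water-based, preserves GFP and is easy to make. Allow about two weeks after perfusion, and practise now on a spare GFP brain.

- Perfuse with PBS, then 4% PFA. Post-fix overnight at 4 °C and wash thoroughly in PBS.
- Shake overnight in half-strength CUBIC-L, then for five to seven days in full strength at 37 °C, changing every two days. It contains 10% N-butyldiethanolamine and 10% Triton X-100 by weight in water.
- Wash in PBS for a day.
- Match at room temperature in half-strength CUBIC-R+ for one day, then full strength for two. It contains 45% antipyrine and 30% N-methylnicotinamide by weight, plus 0.5% N-butyldiethanolamine. Add 1% (w/w) EDTP (Quadrol, not EDTA) to the whole batch, including gel and chamber solution. It can slow GFP fading, which over days makes later tiles look sparsely labelled.
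- Embed in 2% agarose made in CUBIC-R+, with the brainstem straight.

Keep samples dark, and don't refrigerate matched brains, because the solution can crystallise. Leave some cervical cord attached to protect the pyramidal decussation.

Bring the brains submerged in sealed tubes, your injection coordinates, several terabytes of storage per brain, and enough of the same CUBIC-R+ batch to fill the chamber twice.

Please book a short pilot first, so we can check chamber volume, holder fit, optics at index 1.52 and evaporation control. EDTP's benefit in CUBIC-R+ is uncertain, so we'll also compare fading in slices with and without it and check the final index. Tracing individual axons needs sparse, bright labelling, so if they fade in the brainstem, allow a few extra weeks for anti-GFP staining.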